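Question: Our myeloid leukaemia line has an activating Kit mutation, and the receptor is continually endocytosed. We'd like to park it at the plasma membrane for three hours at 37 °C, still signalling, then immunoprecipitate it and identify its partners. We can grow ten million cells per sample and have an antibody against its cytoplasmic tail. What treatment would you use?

Best answer: You want to stop an outcome that may be reachable in several ways. Suppress only the best-known one, and a backup can keep it going. Fly neurons that have nearly stopped spiking can still show normal axonal calcium responses, probably because slower voltage changes let calcium in.

Your obvious target is clathrin, and the possible backup is raft uptake. If Kit enters that way, you'd recover less of it, and might label partners from its journey to degradation as surface partners.

In neoplastic mast cells, a clathrin block by itself can leave mutant Kit depleted within three hours, seemingly through just such a detour. Other labs' results vary, and your cells are different, so check before scaling up.

Try 50 µM Pitstop 2 plus 1 µg/mL fresh, light-protected filipin, added together to close both routes. Compare with vehicle and each alone at three hours. Go on to the pull-down only when staining shows surface Kit and a lysate blot shows that the mature form, around 160 kDa, is preserved.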